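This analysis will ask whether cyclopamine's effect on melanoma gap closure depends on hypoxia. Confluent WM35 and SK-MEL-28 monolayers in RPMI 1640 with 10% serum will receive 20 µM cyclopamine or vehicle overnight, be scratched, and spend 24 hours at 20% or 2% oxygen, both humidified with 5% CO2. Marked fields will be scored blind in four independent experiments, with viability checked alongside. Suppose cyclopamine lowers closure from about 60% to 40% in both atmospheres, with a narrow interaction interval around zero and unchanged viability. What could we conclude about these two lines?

My first question is whether the two atmospheres really give the cells different oxygen levels. If 2% were too mild, equal drug effects would say little. But 2% generally stabilizes HIF within hours, and respiration in a confluent monolayer pushes local oxygen lower still. Medium equilibration might take a few hours, leaving most of the assay hypoxic. Consumption also lowers oxygen in the 20% wells, but at ordinary medium depths I would expect them to remain well above the hypoxic range. A HIF-1α blot would document the contrast, though I have little reason to doubt it.

I also wonder whether the drug's other actions cancel against vehicle. They do not: 20 µM cyclopamine can act beyond Smoothened, and unchanged viability does not exclude slower division. That could explain some of the reduction, so it limits claims about Hedgehog signalling or motility, but it leaves the oxygen comparison of gap closure intact. With matching baselines and closure far from either limit, no ceiling hides an interaction.

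I would conclude that cyclopamine reduces closure in these two lines by about 20 percentage points, or one third, without detectable killing and without requiring hypoxia. The narrow interval excludes any substantial difference in its effect between 20% and 2% oxygen at this dose over 24 hours.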